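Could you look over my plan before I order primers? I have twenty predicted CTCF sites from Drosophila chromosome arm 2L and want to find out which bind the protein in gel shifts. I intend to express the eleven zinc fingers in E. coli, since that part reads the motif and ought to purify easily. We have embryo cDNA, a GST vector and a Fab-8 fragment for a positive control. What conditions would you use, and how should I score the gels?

Order primers for the whole coding sequence. The isolated fingers can fail to shift real sites that full-length fly CTCF binds, so your plan risks discarding good candidates. A Fab-8 shift would not reveal the problem, because the fragment can bind one site and miss another. Residues outside the fingers may help binding, or the fragment may fold less well. The evidence is qualitative, so I cannot tell you how many you would lose.

1. Express full-length GST-CTCF in E. coli, which can supply enough active protein for this job. Purify it and confirm that it is intact, bearing in mind its calculated mass of about 120 kDa. If it breaks down, try cooler induction first.

2. Make your finger construct too only if you want to compare the two yourself or resolve single and double occupancy at neighbouring motifs. Match molar amounts, calculating picomoles as nanograms divided by mass in kDa.

3. Label probes of 150–250 bp and begin with 0.2 µg of protein per reaction. Bind for 15 minutes at room temperature in PBS, pH 7.4, with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC).

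4. Run these large complexes on 3.5% native polyacrylamide in TAE for three hours at 12 V/cm and 4°C. Include Fab-8, an unrelated probe and GST alone.

5. Call a candidate negative only if it never shifts across a full-length titration that shifts Fab-8. A blank with the fingers is inconclusive. If only the whole protein shifts a probe and your controls are clean, score it as bound, and mutate the motif if you doubt the specificity.

Your positives will be sites that CTCF can bind. To learn whether it occupies them in cells, follow up with chromatin immunoprecipitation.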